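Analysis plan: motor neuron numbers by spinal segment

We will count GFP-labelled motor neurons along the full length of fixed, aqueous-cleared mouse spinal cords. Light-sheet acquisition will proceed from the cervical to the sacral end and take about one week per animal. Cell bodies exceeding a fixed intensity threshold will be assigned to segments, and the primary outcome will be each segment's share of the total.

All cords will be imaged with 1% (w/w) EDTP (Quadrol), which keeps their GFP looking stable for about a week. Without it, segments acquired later are dimmer, and a fixed threshold could undercount their neurons. Following delipidation, EDTP will be included in the matching solution (by weight, 25% urea, 22.5% antipyrine, 22.5% sucrose and 10% triethanolamine), which will also be used to make the 2% embedding agarose. We will verify specimen size and refractive index in this medium and minimize exposure. Only cords prepared this way will enter the primary analysis.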